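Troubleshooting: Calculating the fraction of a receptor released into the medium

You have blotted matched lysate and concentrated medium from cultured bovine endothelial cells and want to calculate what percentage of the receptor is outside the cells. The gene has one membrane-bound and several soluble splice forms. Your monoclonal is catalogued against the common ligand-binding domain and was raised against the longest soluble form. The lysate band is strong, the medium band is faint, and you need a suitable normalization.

The immunogen was an entire soluble isoform, including its tail. Despite its catalog description, the antibody may bind sequence that some soluble forms lack, and normalization cannot recover protein it never detects.

Translate the transcripts and combine names that give identical proteins. Align each protein with the whole immunogen, noting which stretches are shared. Full matches should react, while partial matches need testing.

Express each form separately with a tag that survives processing, and include an empty vector. Blot lysate and medium with the monoclonal plus an anti-tag antibody from a different host, using two fluorescence channels. Tag signal alone identifies a missed form. Verify this with a common-domain antibody. The stretch found in all reactive forms and no unreactive ones probably holds the epitope, although proof needs deletion or peptide competition.

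If forms are missed, change to an antibody shown to detect them all. Divide each unsaturated signal by the fraction of that sample loaded, then calculate 100 × medium / (medium + lysate). Otherwise, report the percentage for recognized forms only.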